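A single arginine at the edge of a DNA polymerase loop touches the DNA being copied. The customary loop deletion includes it and cripples the enzyme. Put back that residue alone and activity returns, although the loop had received the credit.

Shortening the tail by which a channel binds the regulator 14-3-3 also does double damage. It loosens binding and hinders the phosphorylation that binding needs, so cell assays exaggerate the affinity lost. Both cuts remove two things under one name.

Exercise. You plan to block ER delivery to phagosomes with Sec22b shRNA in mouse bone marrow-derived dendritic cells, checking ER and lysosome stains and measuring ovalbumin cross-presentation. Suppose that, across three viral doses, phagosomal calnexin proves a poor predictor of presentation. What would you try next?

Solution. One removal is again being read as one defect, though functions that share equipment often fail together. ER delivery corresponds to the loop, and an unmeasured compartment to the arginine. Ignoring it could overstate the need for delivery.

This knockdown can nearly eliminate IRAP/syntaxin 6 storage endosomes without disturbing your stains. Losing IRAP by itself accelerates phagosome maturation and weakens cross-presentation, though it is not proved to explain the knockdown's defects. Restoring Sec22b would not separate the two routes as restoring the arginine does. Instead, image both markers with Sec22b and plot their intensities per cell, using uneven knockdown as a dose series. If they fall together, compare maturation and phagosomal calnexin with IRAP-knockout cells.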